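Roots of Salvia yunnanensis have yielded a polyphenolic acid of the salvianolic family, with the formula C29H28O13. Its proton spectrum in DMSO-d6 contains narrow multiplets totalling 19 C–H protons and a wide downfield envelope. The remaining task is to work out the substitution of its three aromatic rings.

A proton contributes a fixed peak area, so peak height falls as width grows. In these acids, individual aromatic and oxymethine lines can widen until they disappear while others remain narrow. Therefore, formula H = visible C–H + hidden C–H + exchangeable H. Here, 28 − 19 = 9 gives only the sum of the last two terms.

Changing the medium or temperature can narrow hidden lines. Accordingly, add a few microlitres of D2O and recount, including emerging peaks. If signals remain missing, record HSQC and HMBC near 328 K. Assign the rings once the formula balances.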